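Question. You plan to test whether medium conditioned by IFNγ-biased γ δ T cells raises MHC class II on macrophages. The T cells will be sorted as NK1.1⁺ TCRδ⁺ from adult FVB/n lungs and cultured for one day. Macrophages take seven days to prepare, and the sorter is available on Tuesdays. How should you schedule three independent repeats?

Model answer. Every repeat depends on one tag identifying the right cells. When a tag is borrowed from another setting it may mark a different population, and repetition merely reproduces the mistake. The G42 mouse reporter, for instance, identifies fast-firing neurons in neocortex but slower ones in piriform cortex.

Here the change of setting is genetic background. NK1.1 is higher on CD27⁺, IFNγ-biased cells in C57BL/6J, yet on CD27⁻, IL-17-biased cells, notably lung Vγ6⁺ cells, in FVB/n. This unexplained reversal means that the medium would probably come mostly from IL-17-biased cells, and a weak response would be blamed on the wrong subset.

Spend the first Tuesday piloting a CD27⁺ sort with no NK1.1 requirement. Give both CD27 fractions three hours of PMA, ionomycin and brefeldin A, then stain for IFNγ and IL-17A. If the CD27⁺ fraction is enriched for IFNγ, use that gate on the next three Tuesdays with separate lung pools, starting macrophages six days before each sort.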